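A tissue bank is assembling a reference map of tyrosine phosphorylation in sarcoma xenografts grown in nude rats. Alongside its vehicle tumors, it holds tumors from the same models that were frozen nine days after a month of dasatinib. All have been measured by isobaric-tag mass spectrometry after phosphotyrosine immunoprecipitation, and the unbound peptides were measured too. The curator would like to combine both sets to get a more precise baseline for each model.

A site's intensity can be written, apart from noise, as I = L × B × F. Here L is channel loading, B is the model's baseline, and F is whatever treatment effect remains at harvest. Pooling requires F = 1.

Rapid plasma clearance seems to guarantee this, but F belongs to the tissue. After weeks of dasatinib, it can stay below 1 for one to three weeks at Src family kinases, their substrates and other drug targets. Pooling would then understate those baselines.

To isolate F, first remove L by dividing each channel by its median unbound-peptide intensity, giving J. The phosphopeptide median is unsuitable because it may itself contain F. Next cancel B using vehicle tumors of the same model:

log2 F ≈ log2(J treated / mean J vehicle).

Test each site across models with Benjamini–Hochberg correction. Consistently negative values for Src family kinases, tensin, delta-catenin, DDR1 and ephrin receptors indicate a lasting drug footprint.

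Persistence is not established for rat sarcomas, and this calculation checks it directly. Meanwhile, build the reference from vehicle tumors alone.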